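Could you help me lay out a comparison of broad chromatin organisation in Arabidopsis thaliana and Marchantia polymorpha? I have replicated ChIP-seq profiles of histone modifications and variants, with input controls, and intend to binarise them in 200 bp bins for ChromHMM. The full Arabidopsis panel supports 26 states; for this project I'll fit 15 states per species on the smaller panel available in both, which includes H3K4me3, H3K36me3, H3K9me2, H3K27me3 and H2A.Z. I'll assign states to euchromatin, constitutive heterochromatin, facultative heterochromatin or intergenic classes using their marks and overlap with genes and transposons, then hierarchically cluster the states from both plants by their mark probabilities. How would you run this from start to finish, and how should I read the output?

Your states will reflect which marks co-occur above background, so the first question is whether the smaller panel can separate the classes. It should, because H3K4me3 and H3K36me3 identify active genes, H3K9me2 identifies constitutive heterochromatin, and H3K27me3 with H2A.Z identifies Polycomb domains. Fifteen states will mainly merge subtypes. Distorting a whole class would require losing its defining mark.

Weak immunoprecipitation in one species could mimic an unmarked state, but should be evident from enrichment at expected targets. If organisation were not conserved, you would see different mark combinations or genomic associations despite good enrichment.

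I would align and filter both datasets identically, treating multimapping reads consistently, then run BinarizeBam with inputs and LearnModel with 15 states. Use OverlapEnrichment for genes and transposons, assign classes, and cross-tabulate the Arabidopsis calls against your 26-state model. Finally, cluster the 30 emission vectors with the same mark order, using Euclidean distance and average linkage.

Read mixed-species clusters as conserved mark combinations, and species-specific branches as candidate divergence. Expect broad agreement by class, especially for active genes. Compare genomic coverage and targets separately, because H3K27me3 also marks many Marchantia transposons, so similar states can serve different sequences. The design suits the broad comparison you want.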